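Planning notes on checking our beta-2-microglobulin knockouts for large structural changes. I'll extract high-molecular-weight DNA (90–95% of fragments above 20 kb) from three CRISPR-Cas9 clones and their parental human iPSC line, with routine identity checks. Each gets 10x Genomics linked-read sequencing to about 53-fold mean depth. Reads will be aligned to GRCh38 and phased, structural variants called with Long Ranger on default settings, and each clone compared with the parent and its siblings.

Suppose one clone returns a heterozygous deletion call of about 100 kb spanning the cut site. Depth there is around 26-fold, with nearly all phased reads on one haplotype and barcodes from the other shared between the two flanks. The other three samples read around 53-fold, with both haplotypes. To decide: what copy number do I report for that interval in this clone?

Linked reads carry a barcode shared by fragments of the same long DNA molecule, allowing them to be assigned to a haplotype. Deleting one copy should halve the depth, remove one haplotype within the interval, and bring that haplotype's flanks close enough to share barcodes. All three are seen here.

Could library preparation or alignment mimic this? A fall from 53-fold to 26-fold over 100 kb is far beyond sampling noise. Poor mapping or GC bias should also affect the parent and siblings, and would not selectively remove one haplotype. Chance barcode sharing would not explain the lost coverage, while copy-neutral loss of heterozygosity would leave depth near 53-fold. The agreement between depth, phasing and flank linkage leaves no plausible artefact, and the position across the cut site fits a Cas9-induced deletion.

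I will report copy number 1 for this interval in this clone (2 × 26/53 is approximately 1), as a heterozygous deletion of about 100 kb, against copy number 2 in the parent and both siblings.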